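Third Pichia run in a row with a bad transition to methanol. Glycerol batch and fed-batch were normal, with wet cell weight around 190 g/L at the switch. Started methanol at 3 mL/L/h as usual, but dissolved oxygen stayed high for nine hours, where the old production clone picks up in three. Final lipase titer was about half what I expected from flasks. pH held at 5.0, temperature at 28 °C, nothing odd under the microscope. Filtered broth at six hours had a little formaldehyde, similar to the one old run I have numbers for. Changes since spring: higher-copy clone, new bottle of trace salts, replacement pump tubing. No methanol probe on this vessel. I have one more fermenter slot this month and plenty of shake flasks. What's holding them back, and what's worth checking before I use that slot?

My best bet is that the new tubing is underfeeding methanol, which would explain both high oxygen and low titer. Formaldehyde poisoning looks unlikely. Check in this order:

1. Pump delivery. Weigh an hour's output at your usual setting, against normal backpressure. Expect about 2.4 g per liter of culture. Recalibrate or replace the tubing, and prime to the inlet, since an empty line can cost hours.
2. The clone. It may be MutS or burdened by extra copies. Compare both clones in minimal medium in baffled flasks, adding 0.5% methanol daily. If only the new one lags, check AOX1 by PCR, then use a gentler feed or fewer copies.
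3. Trace salts. Run those flasks with the current bottle and another lot. If both clones lag only with yours, replace it. PTM1 normally also goes into the methanol at 12 mL/L.

For the run, confirm glycerol exhaustion and put the feed bottle on a balance. If oxygen is still high at four hours, pause the feed. A prompt rise means methanol is limiting, so step it up. No response despite verified delivery suggests accumulation, so hold off until it clears.

If every check passes, induce at 22 to 25 °C to ease folding, or use the old clone if you need dependable material.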